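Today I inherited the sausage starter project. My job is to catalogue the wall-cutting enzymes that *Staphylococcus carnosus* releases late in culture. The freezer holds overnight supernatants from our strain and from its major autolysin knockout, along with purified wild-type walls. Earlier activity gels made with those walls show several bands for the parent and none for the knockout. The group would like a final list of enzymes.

I can't finalise anything yet, since a weak enzyme could nick those tightly linked walls without clearing them. I need a derivative of our own strain with reduced cross-linking, confirmed by more muropeptide monomers relative to oligomers. Another strain's walls might be even less digestible. I'll autoclave young cells of that derivative and cast them both unstripped and acid-stripped. Removing teichoic acids can help with staphylococcal walls, but some enzymes require wall polymers. The idea has little support beyond one enterococcal enzyme, so I'll check it against parental cells prepared identically.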